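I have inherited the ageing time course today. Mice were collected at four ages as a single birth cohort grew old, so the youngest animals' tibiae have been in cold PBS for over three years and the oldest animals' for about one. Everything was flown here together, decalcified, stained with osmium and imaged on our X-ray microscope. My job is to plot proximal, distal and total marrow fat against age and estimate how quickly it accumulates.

Ordinarily I would threshold everything and fit a curve, but that assumes each bone still holds its marrow. After years in storage and a flight, the proximal wall may have burst, leaving a falsely lean bone. My youngest group waited longest, so losses there could exaggerate the rise with age. Healthy distal signal would tell me nothing, because that region is spared.

I will therefore mask the ages and score the cortex in cross-sections first, before contour interpolation can close any gaps. Young mice naturally have little proximal fat, so sparse stain will not count as damage, and neither will narrow vascular canals. I need to see a split wall with marrow missing or escaping.

Next I will tabulate ruptures against storage time and compare damaged with intact bones by region, within age and sex. That check matters because the evidence implicating storage and flight is slim.

Only intact bones will enter my proximal and total curves. Undamaged distal regions can stay if their values agree. Any age lacking intact bones gets proximal and total lower bounds.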